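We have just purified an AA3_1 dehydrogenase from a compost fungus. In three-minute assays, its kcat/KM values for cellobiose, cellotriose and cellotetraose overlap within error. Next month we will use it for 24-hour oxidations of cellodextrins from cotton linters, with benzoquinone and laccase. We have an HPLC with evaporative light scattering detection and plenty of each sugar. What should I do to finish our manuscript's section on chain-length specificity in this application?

The experiment you most need puts all three sugars in one tube. Overlapping constants can coexist with faster cellotetraose oxidation in a mixture, and separate conversions may miss it too. That warning rests on a single enzyme, so leave the outcome open.

Combine 5 mM of each sugar with 0.2 mM benzoquinone in 10 mM ammonium acetate, or use your process conditions if they differ. Add roughly 1 mU of dehydrogenase per micromole of sugar and three times that laccase activity. Include single-sugar controls with a third as much of both enzymes, and do everything in triplicate.

Take aliquots at 1, 3, 7 and 24 hours, or earlier if a pilot runs quickly. The incomplete conversions carry the information. Separate them on a hydrophilic interaction column, with a quadratic calibration for every sugar and acid, and check each chain length's mass balance for hydrolysis.

Report ln(1 − fA)/ln(1 − fB), with f as fractional conversion, beside the kcat/KM ratio, giving errors for both. Should it change over time, try spiking in the acids.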